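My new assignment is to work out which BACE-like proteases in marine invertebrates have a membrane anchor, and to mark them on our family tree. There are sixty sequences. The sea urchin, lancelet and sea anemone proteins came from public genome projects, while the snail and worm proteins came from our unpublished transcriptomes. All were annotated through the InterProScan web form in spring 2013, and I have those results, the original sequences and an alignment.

Ordinarily I would score each protein by whether its report lists a helix, but that treats a prediction never made as a negative. Around 2013, queries identical to UniProt entries could lose their transmembrane results while their domains looked normal. Licensing was blamed, and the likely route was retrieval of stored matches without TMHMM. Our unpublished sequences would escape this, so I could end up drawing anchor losses on exactly the branches with public genomes.

First, I will regard anything that might be in UniProt as at risk, whatever its download source. Those blanks, including the SignalP ones, become "undetermined".

Second, and most importantly, I will feed all sixty originals straight to TMHMM and SignalP, keeping InterProScan for domains.

Third, should I have to stay within InterProScan, I will make it recompute by turning off precalculated lookup, checking that any local copy actually includes the predictors. Otherwise I will substitute one residue conservatively in a scratch copy, avoiding the ends, hydrophobic stretches and both catalytic aspartate motifs. A header edit would achieve nothing. I will note each substitution and keep those copies out of the tree.

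Fourth, I will submit human BACE1 from UniProt with and without a substitution. If its helix appears only after editing, I need the workaround. Nobody has given me a failure rate, and today's version may behave differently.

Fifth, I will inspect the termini against homologs and transcripts. Anchored BACE-like proteins run roughly 100 residues longer than soluble cathepsins, so a short gene model could have an intact peptidase domain and simply be missing its tail.

Sixth, I will read helices by location. One at the N-terminus may be a signal peptide, while one past the peptidase domain at the C-terminus supports anchoring.

Only complete, freshly tested, anchorless proteins will go on the tree as "predicted soluble".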